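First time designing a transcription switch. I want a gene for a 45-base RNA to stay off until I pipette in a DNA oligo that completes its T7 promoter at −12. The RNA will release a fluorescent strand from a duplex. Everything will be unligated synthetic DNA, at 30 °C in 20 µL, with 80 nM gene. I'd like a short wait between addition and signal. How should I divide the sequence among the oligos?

**Best answer:** There are two ways to cut up this design, and both leave a nick within the stretch that the enzyme has to recognise. It's easy to assume that they are interchangeable, or to protect whichever strand seems more important. But an enzyme's tolerance of a break can differ between strands in ways that its job doesn't predict.

With T7, the tempting choice is to keep the template whole, and that would cost you time. At 30 °C, nicking the non-template strand at −12 roughly doubles the response time, while nicking the template there leaves it near that of an intact promoter. Weaker binding might account for it. The evidence covers only a few constructs, so trust the order more than the exact factor.

You need three oligos. The longest is the non-template strand, unbroken across an upstream docking arm, the entire promoter and your 45 transcribed bases. The second is the template strand, covering the transcribed region and the promoter through −12, where its 3′ end sits. Anneal those to make the off state. The third is your activator, which carries the remaining template-strand promoter bases and pairs stably with the arm.

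Add at least 80 nM activator, start with 4 U/µL polymerase, and record from the moment of addition, beside intact and activator-free controls.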